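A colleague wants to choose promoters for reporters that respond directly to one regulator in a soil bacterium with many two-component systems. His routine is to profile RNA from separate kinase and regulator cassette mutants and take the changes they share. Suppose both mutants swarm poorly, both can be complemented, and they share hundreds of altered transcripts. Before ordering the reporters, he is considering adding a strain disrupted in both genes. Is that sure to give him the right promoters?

Taking the overlap between single mutants is customary, but shared changes need not reflect loss of the system. Each strain may retain an unpartnered protein, and complementation corrects that along with the lost function. With Burkholderia BprRS, the singles alter many transcripts while the double is nearly normal, for reasons not established. If his pair behaves similarly, he could build reporters for side effects.

No, the double is not sure to identify the right promoters. It can shorten the list greatly, but it cannot establish direct regulation, and it will miss targets if the system is inactive in his medium.

He should still make it. He should compare two independent isolates with both singles and the parent, for swarming and for expression. Differences between the double and the parent define the candidates, while changes confined to the singles are possible side effects. If few candidates remain, he should check whether the system is active in that medium. He should choose promoters from the double's list and test regulator binding before calling any a direct target.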